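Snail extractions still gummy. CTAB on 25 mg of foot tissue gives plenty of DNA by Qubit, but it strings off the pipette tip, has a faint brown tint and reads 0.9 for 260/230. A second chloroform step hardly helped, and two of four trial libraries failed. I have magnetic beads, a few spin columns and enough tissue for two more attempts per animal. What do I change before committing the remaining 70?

This sounds like mucus polysaccharide coprecipitating with the DNA, plus some pigment, and chloroform removes neither well. I would use less tissue, raise the salt and replace the alcohol precipitation.

Take about 10 mg of inner foot muscle, trimming away the sole and pigmented skin and blotting off mucus. Digest at 56 to 60 °C in 700 µl of 2% CTAB with 2 M NaCl, 2% PVP, 20 µl proteinase K (20 mg/ml) and fresh 0.2% mercaptoethanol. Spin out debris and extract with chloroform, leaving the interface generously behind. Then purify on a column with its binding buffer and an extra wash, or with beads.

Before using more tissue, dilute a few existing extracts fivefold, including both failures, and split them between columns and 0.8X beads. If beads work, use them for the 70. If they clump or only columns work, buy more columns. Look for colourless DNA that pipettes cleanly, with 260/230 above about 1.8. PCR that works only after tenfold dilution indicates lingering inhibitor.

Then take four animals through the revised extraction and library preparation, using spare specimens if possible. If those still fail, switch to the E.Z.N.A. Mollusc DNA Kit before touching the rest.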